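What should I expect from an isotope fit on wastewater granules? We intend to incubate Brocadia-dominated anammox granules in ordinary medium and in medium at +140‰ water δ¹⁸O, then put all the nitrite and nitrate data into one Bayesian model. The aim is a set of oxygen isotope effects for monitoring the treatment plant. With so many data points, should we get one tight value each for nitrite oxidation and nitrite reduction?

A quick joint fit could give you tight values that hide disagreement between your waters. The model is told to return one number per effect, so it will do so even if the bottles favour different ones.

A true isotope effect is independent of the label, but a fitted one need not be. In dense cultures of marine Scalindua, heavier water makes the fitted oxidation effect more negative and the reduction effect more positive, each by several per mil over roughly 120‰. Your Brocadia granules may or may not behave that way, so check before predicting a direction or size.

Add two intermediate waters, run all four in triplicate and divide each batch of granules among them. Fit bottles individually with a nitrite–water exchange term, and plot the effects against water δ¹⁸O. The plot will show drift without fixing it.

If the estimates are precise, consistent across waters and more than a copy of their priors, run your joint fit. If not, list them by water and use the whole range when interpreting plant samples.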